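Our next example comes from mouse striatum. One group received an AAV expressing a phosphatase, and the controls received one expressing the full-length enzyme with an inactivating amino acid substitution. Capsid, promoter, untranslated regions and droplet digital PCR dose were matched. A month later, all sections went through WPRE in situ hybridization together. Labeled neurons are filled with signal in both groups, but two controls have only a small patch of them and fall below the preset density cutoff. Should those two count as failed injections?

A hasty answer would keep two poorly transduced mice on the grounds that control vectors always look faint. That allowance belongs to vectors with no open reading frame. Their RNA tends to appear as scattered dots, probably because it stays in the nucleus or decays sooner, whereas coding RNA fills the cell. In that kind of comparison, a common cutoff can reject perfectly good control injections.

But look at what our control makes. It is a complete protein, and the loss of enzyme activity does not stop its message from being exported and translated. The two transcripts are almost identical, and both fill cells. We have no reason to expect RNA handling to put either group at a disadvantage.

So we proceed in the ordinary way. Measure background-subtracted density in the striatum at matched levels, blind to group, and apply the preset cutoff to every mouse. Check the two low animals for damaged sections or failed staining. If the assay was sound, record them as failed injections, exclude them as planned, and report the exclusions.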